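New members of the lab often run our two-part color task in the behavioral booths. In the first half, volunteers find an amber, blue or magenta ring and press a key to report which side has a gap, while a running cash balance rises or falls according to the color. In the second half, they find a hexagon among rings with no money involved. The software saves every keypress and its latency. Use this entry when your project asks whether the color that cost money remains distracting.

1. **Work out what a correct answer is worth.** For each color, take the expected payoff when correct and subtract the expected payoff when missed. You need a positive value for gain, zero for neutral and a negative value for loss. This matters most. A 10¢ charge for hits with a 30¢ charge for misses looks punishing, yet it rewards attention by 20¢.

2. **Set every error and timeout to zero.** Hits on the loss color should subtract 10¢ in 80% of cases and add 10¢ in the rest. Gain hits do the opposite, and neutral hits pay nothing. Finding the loss color now costs 6¢ on average.

3. **Resist adding a fine to maintain effort.** Volunteers mostly keep trying, and loss accuracy should trail only modestly. Mention only that they can win or lose money. Use a $10 opening balance, 600 trials, an 800 ms limit and counterbalanced colors. Check the limit by reviewing pilot accuracy and timeouts for each color in each block.

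4. **Let the hit counts choose the next target.** Present the color with the lowest count, settling ties at random. Counts stay within one, giving equal opportunities to learn. Expect about a fifth more loss trials than gain trials, and net winnings near zero.

5. **Run four distractor conditions.** These are gain, loss, neutral and no trained color. Neutral is the reference because past targets can distract regardless of value. Establish gain capture, test gain against loss, and obtain a Bayes factor for loss against neutral. Recruit generously, as a few dozen volunteers give marginal power.

6. **Ask what caused the wins and losses.** Code any reference to color as awareness, expecting it in about half, and test its interaction with distractor condition. Intentionally skipping a color requires spotting it, which predicts loss capture, especially in aware volunteers. Absence of both capture and an interaction counts against skipping but cannot rule it out.

7. **Report narrowly.** This task is insensitive to suppression, and colors paired with shock may behave differently. Evidence that miss penalties explain loss capture is indirect. To check it, randomize volunteers between the two schedules.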